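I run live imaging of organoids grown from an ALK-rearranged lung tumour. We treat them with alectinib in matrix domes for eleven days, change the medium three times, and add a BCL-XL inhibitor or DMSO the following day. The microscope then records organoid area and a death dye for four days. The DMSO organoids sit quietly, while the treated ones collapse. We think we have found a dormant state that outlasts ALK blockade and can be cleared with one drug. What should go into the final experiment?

A quick write-up could mistake continuing ALK inhibition for dormancy, and a two-drug effect for a one-drug effect. ALK phosphorylation can stay low a day after alectinib is withdrawn. Retention inside cells is a plausible but unproven reason, and little is known about how soon activity returns, so the essential addition is a direct measurement in your organoids.

1. Prepare spare domes with the same matrix volume and medium changes. Harvest on days 0, 1, 3, 7 and 15 after withdrawal, and on day 5, when your recording ends.
2. Blot phosphorylated and total ALK, including never-treated and continuously treated organoids. Divide the phosphorylated signal by the total to obtain r.
3. Compute (r_withdrawn − r_continuous)/(r_untreated − r_continuous). Zero means ALK is as suppressed as it was on drug, and one means full recovery. Do not rely on an ERK or AKT reporter, because EGFR and HER3 can drive both while ALK is silent.
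4. Pilot alectinib on untreated organoids to choose a recording length. Its growth effect can emerge slowly, so extend the recording or use IC30 if needed.
5. Image four groups: never treated, continuously treated, just withdrawn, and withdrawn until ALK first recovers. An arbitrarily long rest is a poor substitute, since tolerance also wears off.
6. Report change from the first frame and from starting cell counts, as well as values relative to DMSO. Inhibited controls distort growth-rate corrections too.
7. In the recovered group, give the BCL-XL inhibitor with and without alectinib. Include alectinib alone to recheck tolerance, supported by caspase activity normalised to viability.

Collapse without alectinib, with ALK demonstrably active, supports independence from ALK blockade. If the organoids lose both tolerance and sensitivity, you cannot separate the explanations. For your existing movies, say that killing occurred in inhibitor-free medium with dosing one day after withdrawal, and that ALK may still have been inhibited.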